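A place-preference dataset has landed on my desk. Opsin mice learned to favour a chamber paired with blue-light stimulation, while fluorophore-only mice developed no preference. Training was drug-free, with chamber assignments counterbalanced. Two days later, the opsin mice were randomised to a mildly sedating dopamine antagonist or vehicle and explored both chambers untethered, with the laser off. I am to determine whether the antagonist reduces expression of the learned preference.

Sedation in an optogenetic experiment makes me pause, because a drug can alter an animal's reaction to visible light. When the two coincide, opsin-free mice need the drug too. Here, though, illumination ended two days before anyone was injected. There were no flashes for a drugged mouse to react to.

I will make the ordinary comparison, estimating the drug-minus-vehicle difference in time spent in the paired chamber, with a confidence interval. As always, I will check that the mice moved enough to sample both sides. This question needs no additional light-control group.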